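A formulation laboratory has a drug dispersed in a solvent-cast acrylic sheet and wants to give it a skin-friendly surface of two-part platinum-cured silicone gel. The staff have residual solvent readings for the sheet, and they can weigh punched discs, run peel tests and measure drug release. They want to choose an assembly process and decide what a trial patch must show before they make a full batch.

Data like these come from casting and drying a matrix, measuring its leftover solvent, and then weighing and peeling samples once the adhesive has been added.

**Question 1. At what stage should the silicone meet the acrylic?**

It should go on freshly mixed at 1:1 and be cured in place, for example at 80 °C for 20 minutes. Laminating precured gel spares the drug that heat, but the gel can detach during removal. Liquid probably anchors by wetting the acrylic before crosslinking.

**Question 2. What guards against incomplete cure?**

Use a uniform matrix holding under 1% solvent, and apply about 15–20 mg/cm² of silicone. Whether 10 mg/cm² holds depends on the process. Find the loading by dividing the mass difference between coated and uncoated discs by their area.

**Question 3. What must the trial patch show?**

It must peel away without smearing or transfer, and retain acceptable drug content and release. Residue calls for a review of drying, thickness and cure. These checks matter because the guidance rests on one material pair.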